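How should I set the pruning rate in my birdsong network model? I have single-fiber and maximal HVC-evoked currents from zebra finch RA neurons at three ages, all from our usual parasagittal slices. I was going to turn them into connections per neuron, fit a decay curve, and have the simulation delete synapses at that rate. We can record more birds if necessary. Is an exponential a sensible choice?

Check your slicing before choosing a curve. HVC and RA are about equally lateral, yet their axons can run out of a parasagittal slab. Lost fibers reduce your counts, and if losses differ with age, your model will treat knife damage as pruning.

Bisect some new brains. Glue one half dorsal side down on a ramp of about 26°, mount the other flat, and cut both at 300 µm. Stimulate about 1 mm dorsal to RA, holding cells at −70 mV with fast inhibition blocked. Favor whichever plane yields larger maximal currents at similar single-fiber size. This check matters because 26° is only a lightly supported starting value. If it doesn't help, confirm the orientation and vary the angle.

Then collect every age in the winning plane. Divide each saturated response (no growth on tripling the stimulus) by that age's average single-fiber response (successes at 25–75% failures). Fit those counts, but also simulate higher connectivity, since they assume linear summation and still miss some axons.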